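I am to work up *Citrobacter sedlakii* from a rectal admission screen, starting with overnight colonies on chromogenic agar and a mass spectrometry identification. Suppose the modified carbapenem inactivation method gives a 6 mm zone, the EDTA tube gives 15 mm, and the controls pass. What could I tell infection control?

I would be judging an enzyme through a mass of live cells. Enough cells make a slow reaction look strong, and anything that suppresses them can resemble an enzyme inhibitor.

Here, roughly 500 times the MIC inoculum could exhaust the meropenem disk, while EDTA might rescue it by suppressing the bacteria. I could announce a metallo-β-lactamase (MBL) that isn't there. Evidence is thin, but this species can give that pattern with only its chromosomal serine enzyme, SED-1.

So I would report "both tests positive; carbapenemase and enzyme class unconfirmed", and request carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Even susceptibility with negative PCR wouldn't clear it, since true MBL producers can look like that. I would repeat the test with imipenem and imipenem-relebactam disks beside serine and MBL controls, where recovery with relebactam would support a serine enzyme. Precautions stay until inhibitor tests or sequencing resolve it.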